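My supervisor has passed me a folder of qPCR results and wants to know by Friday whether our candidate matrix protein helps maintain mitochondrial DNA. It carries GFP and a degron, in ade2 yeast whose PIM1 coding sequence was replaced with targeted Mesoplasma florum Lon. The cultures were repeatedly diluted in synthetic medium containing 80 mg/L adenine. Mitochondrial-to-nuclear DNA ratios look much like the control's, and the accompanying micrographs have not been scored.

Writing "dispensable" now would mean judging a protein that was probably never removed. This protease only produces detectable loss in ade2 yeast once adenine limits growth. Even 50 mg/L blocks it, and these cells were continually given more. I'll score the micrographs, expecting GFP to be present.

For the repeat, I'll start fresh colonies in 5 mL of synthetic medium with 2% glucose and just 19 mg/L adenine. They will shake at 30°C for 16–18 hours with no dilution. Red cells will tell me adenine is depleted, but I want to see the target's fluorescence fall before extracting DNA, particularly as expression from the PIM1 locus gives less efficient degradation.

I'll collect protease-free and degron-free cultures at that same hour. The key qPCR comparison is against the protease-only strain, because the protease can alter mitochondrial DNA levels itself.

Even then, an unchanged ratio would only cover a short depletion in slowly growing cells. For now, I'll tell my supervisor that the folder leaves the question open.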